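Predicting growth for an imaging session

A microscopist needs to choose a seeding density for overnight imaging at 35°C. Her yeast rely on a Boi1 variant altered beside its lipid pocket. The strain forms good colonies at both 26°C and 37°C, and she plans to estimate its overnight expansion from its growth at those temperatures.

Suppose growth requires sufficient lipid-bound protein. The bound fraction is f = L/(L + K), where L is available PI(4,5)P2 and K is the dissociation constant. Heating may increase both. If K climbs first and L catches up later, f can fall below the required level at 35°C and recover by 37°C. This mechanism is unproven, but it shows why two passing endpoints cannot guarantee growth between them.

She should therefore spot the strain beside wild type at 26, 30, 35, and 37°C, repeat any dip, and calculate seeding from growth measured at the imaging temperature.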